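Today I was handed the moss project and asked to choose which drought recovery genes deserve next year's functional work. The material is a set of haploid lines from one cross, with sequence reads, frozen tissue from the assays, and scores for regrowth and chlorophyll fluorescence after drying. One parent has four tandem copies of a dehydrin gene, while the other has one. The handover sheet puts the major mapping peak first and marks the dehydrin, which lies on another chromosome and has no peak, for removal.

Before I cross it off, what did that scan compare? It sorted lines by the parent that supplied the dehydrin region. I would be assuming that this also sorts them into four copies and one. But tandem repeats can be lost or gained with no change in nearby markers, and enough loss would hide a gene worth studying. I have little evidence about how often this happens, especially in moss, so I need to look.

My first job is a count for every scored line. I can divide mean deduplicated depth over the repeat by depth over single-copy flanks. If the reads came from a different subculture, quantitative PCR on the frozen assay tissue is better.

Then I will plot counts by haplotype and calculate f, the gap between class means divided by the parental gap of three. For a linear effect, an f of one half would mean the scan needed about four times as many lines, following 1/f². These counts average over tissue, so I will also check clonal subcultures and any parental long reads spanning the array. If all lines match their parents, I can trust the scan on the average effect.

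Otherwise, I will tabulate copies against the major-peak allele, score any available combinations we missed, and note the thin ones. The deciding fit is recovery = a + b × copies + c × allele + d × copies × allele. I want a slope and confidence interval in each background, separately for regrowth and fluorescence, because they may respond in different backgrounds. Treating counts as categories will check for saturation. Refitting among lines with the amplified parent's flanks will separate dosage from linked variants.

For confirmation, I will budget for otherwise identical clones with different counts, rechecked during the experiment. They must include a single-copy clone in the responsive background, since three and four copies might behave alike.

The dehydrin comes off the list only if these tests exclude an effect worth pursuing. For now, its entry will read, "No haplotype effect was detected, and dosage is untested."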